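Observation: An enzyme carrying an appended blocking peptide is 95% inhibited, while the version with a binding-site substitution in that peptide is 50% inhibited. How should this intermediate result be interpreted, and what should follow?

Most likely the substitution weakens binding without abolishing it. A tethered peptide sits at a high effective concentration, often in the high micromolar to millimolar range, so even a poor binder can occupy the site much of the time.

The mutation's effect is also larger than it looks. In a simple two-state model, 95% inhibition means a closed to open ratio of 19:1, and 50% means 1:1. That is roughly 19-fold weaker binding, or 1.7 kcal/mol, which is reasonable for losing one good contact. Treat this as approximate, since a little cleaved enzyme could account for the parent's remaining 5% activity.

The other possibilities are that any tail at that position hinders the enzyme, or that the mutant preparation contains less properly folded protein. The most informative next step is to compare both fusions with unfused enzyme, a fusion with a scrambled tail of the same composition and linker, and one with two or three key contacts substituted. If you make only one, choose the scramble and move the key residues out of register, since substitutions leave the remaining contacts aligned. Measure initial rates at matched concentrations, using the main gel filtration peak from two independent preparations. Keep substrate at or below Km, because high substrate can mask competitive inhibition.

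If the scramble approaches full activity, residual binding probably explains the 50%, and the scramble becomes your negative control. Recheck it whenever the enzyme form, activator or buffer changes. If the new controls stay near 50%, test a second scramble and the linker alone. Should those inhibit too, suspect the attachment itself, and try a flexible linker five to ten residues longer or the other terminus. It is worth building a TEV site into the linker while you are cloning. Recovery after cleavage shows that the enzyme was folded and reversibly blocked, whereas persistently low activity in the mutant suggests damaged protein.

If the result remains ambiguous, titrate both free peptides against unfused enzyme, from about 0.1 µM to 1 mM as solubility permits, to compare potency without the tether. Should your goal be a switch, shortening the peptide can reduce residual inhibition, although the off state will become leakier.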